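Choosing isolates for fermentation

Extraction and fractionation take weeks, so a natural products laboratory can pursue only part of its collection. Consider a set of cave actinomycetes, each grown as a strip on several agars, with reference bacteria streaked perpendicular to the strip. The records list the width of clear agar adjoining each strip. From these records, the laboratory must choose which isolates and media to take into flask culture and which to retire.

Before making the shortlist, verify the zeros. Ranking by adjoining clearance assumes that inhibition fades with distance, yet an indicator sometimes survives beside a producer and fails farther off. Such a ranking could retire a useful isolate. The pattern is known from Streptomyces with Klebsiella pneumoniae on ISP7, but the evidence is slight, and other pairings need direct inspection.

Return to the plates or photographs and assess each streak over its full length against producer-free controls of matching medium and age. Where records are inadequate, repeat using a swab and a 0.5 McFarland suspension, since uneven inoculation can resemble inhibition. Classify stretches as normal, impaired or without growth, allowing for variation among controls. With distances taken from the producer's edge, calculate:

affected length = end distance − start distance

Keep separate sums for partial and complete inhibition.

Isolates with distant inhibition remain candidates, although the pattern does not establish potency. Retest them with fresh inoculum and a reversed stroke, and consider an extract dilution series before scaling up. Treat an isolate as inactive on a medium only when its streaks match the controls throughout.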